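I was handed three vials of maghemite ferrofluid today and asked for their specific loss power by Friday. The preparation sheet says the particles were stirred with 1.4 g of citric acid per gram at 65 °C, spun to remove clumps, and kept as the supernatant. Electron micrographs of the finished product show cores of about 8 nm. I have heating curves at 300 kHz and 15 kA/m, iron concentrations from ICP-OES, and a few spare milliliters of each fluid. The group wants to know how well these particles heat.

Ordinarily I would divide heating power by an oxide mass calculated from the ICP result, but that assumes all the iron belongs to particles that heat. Warm, concentrated citric acid etches the cores, releasing iron complexes and fragments below about 3 nm. Those stay in the supernatant, which is exactly what we kept. ICP counts them although they barely heat. They could easily hold half the iron, making my answer twofold too low.

So I need the magnetic oxide mass in each finished fluid. I will seal a known volume in a magnetometer holder, freeze it at 250 K, and record moment against field up to 5 T. After subtracting the diamagnetism of the water and holder, I will fit the linear high-field region and extrapolate to zero field. That intercept is the spontaneous moment, m₀. Simply taking the 5 T reading would let the paramagnetic iron back in.

The concentration is then c = m₀/(σ × aliquot volume), where SI units give kg/m³, the same as mg/mL. For bare cores of this size, I can take the specific magnetization σ as about 50 A·m²/kg. A bulk value would flatter our particles.

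From the heating curves, corrected for background and heat loss, I get P = sample heat capacity × dT/dt. Specific loss power is P/(c × heated volume), with the mass in grams.

The ICP numbers become my check, through the magnetic fraction F = 0.70c/(total iron concentration). I should ask for a citrate-free dispersion of the same particles. If its F is not near one, I must revisit σ and the calibrations. Wherever F is low, I expect a positive high-field slope and a low-temperature upturn in field-cooled magnetization.

Etching varies, so every vial gets its own measurement. Friday's report will include σ, F, field amplitude and frequency, with the uncertainty in σ carried proportionally into the result.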